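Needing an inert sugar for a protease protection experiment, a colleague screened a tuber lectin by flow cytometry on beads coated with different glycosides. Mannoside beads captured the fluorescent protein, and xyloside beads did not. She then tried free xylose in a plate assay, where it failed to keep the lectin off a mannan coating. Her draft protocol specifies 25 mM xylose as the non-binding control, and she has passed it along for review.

The control is not yet justified. A separate pocket that buries xylose's anomeric hydroxyl would neither accept the bead-bound sugar nor affect binding to mannan, so xylose could still bind as tightly as mannose. She should measure both free sugars, and some alternative controls, by isothermal titration calorimetry, subtracting dilution heats and repeating flat runs at another temperature. She can then choose a control whose occupancy, [sugar]/(Kd + [sugar]), is near zero at 25 mM. Until then, the lectin's affinity for free xylose remains undetermined.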